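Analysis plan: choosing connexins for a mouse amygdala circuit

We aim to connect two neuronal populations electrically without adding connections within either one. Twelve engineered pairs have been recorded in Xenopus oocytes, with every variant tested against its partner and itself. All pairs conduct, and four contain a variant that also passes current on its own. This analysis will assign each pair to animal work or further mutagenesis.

All existing selectivity data come from amphibian cells, where variants can show self-coupling that is undetectable in mammals. Because the frequency of this mismatch is unknown, all twelve pairs will undergo HEK293FT docking screens, membrane localization checks and dual patch clamp in Cx43/Cx45 knockout cells. Regardless of oocyte status, pairs will advance when partners couple, neither docks with Cx36 or Cx43, and both self-pairings remain at background with confidence limits excluding consequential leakage. Unwanted mammalian coupling will trigger mutagenesis. Animal experiments will include each variant expressed alone in both populations.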